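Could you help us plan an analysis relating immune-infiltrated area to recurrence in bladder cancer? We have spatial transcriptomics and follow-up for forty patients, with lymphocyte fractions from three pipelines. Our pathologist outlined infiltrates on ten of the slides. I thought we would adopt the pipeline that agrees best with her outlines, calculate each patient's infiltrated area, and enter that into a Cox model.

Hand-drawn outlines sometimes omit whole dense infiltrates. Choosing by agreement could therefore reject the pipeline that finds them and understate some patients' infiltration in your Cox model.

Begin with the disagreements. Combine the unoutlined spots that any pipeline rates unusually high with equally many random spots and some outlined ones. Have another pathologist grade their crops blind, in shuffled order. Disputed spots grading above the random set and like the outlined set indicate omissions. Correct only reviewed spots, then rescore. If the winner changes, treat the pipeline choice as unsettled when modeling recurrence.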